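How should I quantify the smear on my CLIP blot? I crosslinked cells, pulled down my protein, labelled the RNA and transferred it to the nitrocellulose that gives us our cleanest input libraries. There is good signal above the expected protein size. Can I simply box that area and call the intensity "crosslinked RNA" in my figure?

**Best answer:** First run an equal amount of no-UV sample alongside it, processed identically. Free RNA can stay on nitrocellulose too, and brands with little contamination sometimes keep more. Box the excision area in both lanes at one unsaturated exposure, subtract local background, and take no-UV divided by UV. That estimates your UV-independent fraction. Around a tenth is ordinary, though evidence is sparse. Above about a fifth, try another product in parallel. Label the figure "enriched for crosslinked RNA". Don't discard data over the smear alone, because input-normalized eCLIP profiles usually hold up.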